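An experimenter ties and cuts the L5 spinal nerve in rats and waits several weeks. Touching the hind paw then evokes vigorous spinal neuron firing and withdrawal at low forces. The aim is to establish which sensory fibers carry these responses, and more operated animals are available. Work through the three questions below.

Most people would first check that the knot held, then credit the spared fibers.

**Question 1. Why is that insufficient?**

L5 axons can travel around an intact knot, often in a translucent ventral strand. Expect conduction from the sciatic by two weeks and paw contact by three to four. Withdrawal thresholds cannot distinguish these axons from spared ones, even in L4 territory, because dermatomes overlap.

**Question 2. How could you find out whether L5 has reconnected?**

Record from centrally cut L5 dorsal root filaments, 30–50 µm thick, while stimulating the sciatic and probing the skin. Cover most of the root, working last or in separate rats because this destroys it. Evoked activity demonstrates reconnection, although it does not prove that those fibers drive withdrawal.

**Question 3. How could you isolate the spared input?**

Free the stump and transect it, with all new growth, at the original site immediately before recording. Afterward, verify that sciatic stimulation fails to activate L5. Take recordings before the cut too, since losing spontaneous L5 activity could change dorsal horn excitability.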